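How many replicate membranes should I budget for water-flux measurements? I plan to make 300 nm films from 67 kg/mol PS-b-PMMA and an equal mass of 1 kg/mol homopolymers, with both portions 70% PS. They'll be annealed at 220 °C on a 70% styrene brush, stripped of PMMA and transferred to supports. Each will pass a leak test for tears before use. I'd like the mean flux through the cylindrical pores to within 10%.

Best answer. Tears normally dominate worries about scatter, but your leak test screens those out.

Before counting samples, notice that you are borrowing a surface treatment from a pure polymer for a mixture that is half additive. The balance at an interface depends on what actually sits there. Very short chains probably migrate to a solid wall, and can tip that balance towards a different alignment.

In your film, short PS probably benefits from having the matrix spread across the PS-rich brush, which happens when the cylinders run sideways. Your intended pores would then fail to connect the two faces. Replication would give you a precise measurement of flow through defects, and you might blame a low flux on incomplete PMMA removal.

Although 70% styrene stands neat PMMA cylinders up, with this much very short homopolymer you should expect horizontal cylinders. Lamellar blends are the ones that mostly stand on it, even at your thickness.

So postpone the replicate batch. Anneal one blend film and one neat control, and examine cross-sections all the way to the substrate. Dots on top are insufficient, since spheres can produce them in PS-rich blends. If the cylinders lie flat, either screen other brushes with the actual blend or move to the neat film, provided that its cylinders span the thickness. Once you have continuous pores, run a small flux pilot and set the replicate number from its variance.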